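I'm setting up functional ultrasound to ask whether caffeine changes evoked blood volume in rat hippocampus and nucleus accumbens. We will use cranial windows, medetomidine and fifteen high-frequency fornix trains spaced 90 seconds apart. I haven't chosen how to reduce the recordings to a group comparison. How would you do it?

Repeated stimulation gives each recording a history. If the opening stimulus lastingly changes only some subjects, later measurements come from two populations, and their proportions can pass for a treatment effect.

In BOLD imaging, such trains evoke a prolonged first hippocampal response in roughly half of rats, probably from afterdischarges, and later hippocampal responses are larger in those animals. I suspect ultrasound will see this too, making whichever group has more of them look more responsive.

Begin with coded hippocampal traces, and see whether first-response recovery times fall into two clusters. If so, classify sessions before averaging, and give the accumbens the same label, since it may show no prolongation itself. Find where amplitudes level off at your spacing, average those late trains per rat and region, and test caffeine within each class. As caffeine might alter the proportions, include them and the unsplit comparison in your report.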